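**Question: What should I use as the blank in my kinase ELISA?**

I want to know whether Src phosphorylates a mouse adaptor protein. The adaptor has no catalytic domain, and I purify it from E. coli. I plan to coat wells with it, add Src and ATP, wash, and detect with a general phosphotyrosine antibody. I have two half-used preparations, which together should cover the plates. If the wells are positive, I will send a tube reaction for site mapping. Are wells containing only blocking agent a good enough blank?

**Best answer**

No. The control that matters most is adaptor from the same preparation, incubated without Src. E. coli has its own protein kinases, and even a protein with no kinase domain can emerge phosphorylated on tyrosine, serine and threonine. Your antibody cannot tell when a phosphate was attached, so a bright well could owe nothing to Src.

1. Pool your preparations or make one large enough for everything, since batches may carry different amounts of phosphate.
2. Blot the untreated adaptor and submit it for mass spectrometry, allowing phosphorylation on all three residues. Examine each band, including faster ones, because all contribute to a well's signal.
3. Run complete reactions alongside wells lacking Src, ATP or adaptor, and wells with inactive Src. The wells lacking adaptor reveal any signal from retained, autophosphorylated Src.
4. Stay within the linear range, subtract reagent blanks, and measure bound adaptor in parallel wells. Calculate **increase = (phospho-signal / adaptor) with Src − (phospho-signal / adaptor) without Src**. Accept only a repeatable increase that needs both ATP and active enzyme.
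5. If the baseline swamps the change, use gamma-labelled radioactive ATP in a tube reaction and separate the products on a gel. Only new phosphate will be labelled.
6. Map treated and untreated adaptor together. Assign Src only the sites that appear or rise, then check that mutating them lowers new incorporation. Uncovered regions remain unknown.

Phosphatase pretreatment cannot replace this baseline, because the signal may survive it. Signal loss or identified phosphopeptides indicate real phosphate, but persistence does not prove that the antibody is sticking nonspecifically. If you pretreat, measure what remains and remove or inhibit the phosphatase before adding Src.

The evidence for this background is narrow, and its frequency is unknown. If your untreated adaptor shows nothing in step 2, ordinary controls are enough.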